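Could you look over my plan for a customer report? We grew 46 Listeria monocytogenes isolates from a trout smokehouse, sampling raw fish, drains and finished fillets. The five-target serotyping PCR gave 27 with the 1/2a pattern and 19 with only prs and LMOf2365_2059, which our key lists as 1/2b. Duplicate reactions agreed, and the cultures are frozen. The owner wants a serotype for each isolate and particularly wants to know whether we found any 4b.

You cannot exclude 4b until those 19 isolates are confirmed. Their two bands also occur in serotype 4b strains of sequence type (ST) 782, which lack LMOf2365_1900, and in 1/2a strains that have lost lmo0737 and gained LMOf2365_2059. Both occur in surface water, so they could arrive with fish. Duplicates will agree even when the serotype is wrong, because the bands accurately reflect the genes present.

Sequence the 19 and cluster them with references of known serotype by core-genome multilocus sequence typing, ignoring the software's PCR-serogroup call. Placement among lineage II 1/2a references indicates 1/2a. Within lineage I, identify the clone, since true 1/2b and ST782 both belong there.

Alternatively, send live cultures for full O and H serology. You need the O antigens to separate 4b from 1/2b and the H antigens to separate 1/2a from 1/2b.

Give the owner separate columns for PCR profile, final serotype and supporting method. The PCR is accurate for most common clones, but anything unchecked among the 19 should read "PCR profile IIb, serotype unconfirmed."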